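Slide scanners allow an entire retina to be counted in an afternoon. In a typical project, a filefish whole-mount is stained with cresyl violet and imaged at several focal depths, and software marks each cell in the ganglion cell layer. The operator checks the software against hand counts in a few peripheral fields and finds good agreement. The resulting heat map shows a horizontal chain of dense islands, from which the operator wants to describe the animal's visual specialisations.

A scanner can count only cells that took up dye. Thick vitreous is often hardest to clear from the centre and horizontal meridian, where it weakens staining over the densest cells. One streak can thus become several islands, with a maximum only a third to a half of the true value. Peripheral validation misses this, and complete coverage cannot restore unstained cells.

Before accepting the heat map, lay it over the original colour images. Compare cells within and between the islands with peripheral cells at identical display settings. Where cells are crisp and far apart, keep the count. Where they fade into the background, mask the field as missing.

If the mask touches the likely streak or peak, withhold both topography and acuity. Dissect a spare retina, clear its vitreous without scraping the cells, inspect the meridian again, and verify uniform staining before scanning.

How much loss vitreous causes is inferred from limited evidence, so record remnants and see whether pale fields coincide with them. Islands that persist across uniformly stained specimens can be accepted.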